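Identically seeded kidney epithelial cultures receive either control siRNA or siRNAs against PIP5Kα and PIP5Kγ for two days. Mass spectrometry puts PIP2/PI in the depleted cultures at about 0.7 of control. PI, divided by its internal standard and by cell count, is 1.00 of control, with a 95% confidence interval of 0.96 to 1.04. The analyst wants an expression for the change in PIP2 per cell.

Use PIP2/PI as usual, and report a loss of about 30% per cell. The justification follows from how the signals form.

Each peak area is the product of cell number, lipid per cell, recovery and instrument response. Dividing by a matching internal standard, added equally to every sample, leaves a quantity proportional to cell number times lipid per cell. PIP2 and PI come from the same extract, so dividing one by the other cancels cell number. Comparing treated with control then cancels the constants:

R = F(PIP2) / F(PI),

where R is the fold change in the ratio and F is the fold change per cell. Therefore F(PIP2) = R × F(PI).

Reading R as abundance fails when treatment changes PI, as prolonged double knockdown can even in viable cells. Here F(PI) was measured independently and lies between 0.96 and 1.04. Multiplying by 0.7 gives roughly 0.67 to 0.73, before including the ratio's own sampling error. Nothing in that range alters the conclusion, so keep the more precise PI normalization and give its confidence interval.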